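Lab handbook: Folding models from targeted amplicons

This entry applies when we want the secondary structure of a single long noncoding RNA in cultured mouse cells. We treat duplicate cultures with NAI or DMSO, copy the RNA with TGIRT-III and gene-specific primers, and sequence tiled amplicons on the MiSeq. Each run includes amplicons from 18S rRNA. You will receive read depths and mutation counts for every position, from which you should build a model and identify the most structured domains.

Provisionally expect adenine to give the smallest increase in mutation rate. Although it responds strongly in many SHAPE protocols, it can be the weakest base with NAI and TGIRT-III. Normalizing all bases together can then make open adenines look paired.

1. Keep positions with at least 1,000 reads in both libraries, since small rate differences need deep coverage. Calculate increase = treated mutation rate − DMSO mutation rate to remove background.

2. Before normalizing, plot cumulative distributions of treated and control rates for each base and condition. Divide the mean increase at A by the mean increase at C, G and U, and check that replicates agree. This measures your own gap, for which there is no established general size. Assume no order among the other three bases.

3. Compare bases at accessible, unpaired positions in the known 18S structure. This is the decisive check, because pairing cannot explain weak signal there. If those adenines also lag, suspect the assay.

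4. If there is a deficit, ask whether unpaired 18S adenines still score above paired ones. If so, consider normalizing each base separately. Otherwise, omit adenine folding constraints, because rescaling would amplify noise. Keep either correction only if it improves agreement with the known structure.

5. Compare domains in 50-nucleotide windows, since single positions are noisy. Between conditions, smooth position-matched log2 reactivity ratios over 10 nucleotides. Repeat comparisons between domains with adenines excluded, because averaging leaves composition bias intact.

The evidence for weak adenine is limited to one protocol, using first-strand buffer with betaine, and these corrections are untested precautions. Mutation rates cannot reveal whether adenine is modified less or its adducts are read inefficiently. Do not carry the expectation over to other reagents, manganese-based SuperScript II protocols or stop-based readouts.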